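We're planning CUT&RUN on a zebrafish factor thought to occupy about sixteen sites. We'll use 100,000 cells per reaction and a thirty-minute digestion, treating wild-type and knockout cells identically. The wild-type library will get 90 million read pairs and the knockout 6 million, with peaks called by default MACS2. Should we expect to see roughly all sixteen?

Cutting at open chromatin is the familiar concern, but your identically treated knockout provides a control for it. I would look instead at the fifteen-to-one ratio between signal and reference data. Putting unequal collections on one scale makes their totals comparable, yet it doesn't ensure that you'll detect what equal collections would have shown.

MACS2 will do that rescaling to your wild-type library. In ChIP-seq with few sites, it can then report only around half the peaks recovered from random subsets near control depth. That observation is thinly supported and has no established mechanism, so I can't promise that CUT&RUN behaves likewise. I would suspect an undercount, though, and wouldn't read a missing peak as an empty site.

You can settle it without more sequencing. Before duplicate removal, draw five random subsets of 9 million pairs, keeping mates together. Call each against the knockout at q = 0.05 and compare with the full run. If the subsets consistently find more, base your list on them. Then probe its completeness with calls at p = 0.001 and `--scale-to large`, analysing every pair of lists by irreproducible discovery rate. Keep peaks that consistently pass 0.01, and confirm them in an independent biological replicate.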